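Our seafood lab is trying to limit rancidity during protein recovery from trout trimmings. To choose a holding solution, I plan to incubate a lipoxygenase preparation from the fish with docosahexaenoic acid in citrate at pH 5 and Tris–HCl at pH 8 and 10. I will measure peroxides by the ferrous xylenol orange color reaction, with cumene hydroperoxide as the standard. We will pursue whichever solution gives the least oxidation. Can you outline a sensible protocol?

Give each of the three holding solutions its own standard curve. It is tempting to assume that the reagent's acid makes all samples equivalent, but buffer and pH still change the signal. Tris at pH 10 can yield about twice the color of Tris at pH 8 for equal peroxide, so a common curve could make you reject your best option.

Use each actual solution to prepare its standards, blank and incubation without enzyme. Treat 30 µL of every standard and incubation with 150 µL of freshly made reagent, and record absorbance at 570 nm after 15 minutes at room temperature. Within the linear range, peroxide concentration equals the difference between incubations with and without enzyme, divided by that solution's slope. Compare the solutions only after this step.

Docosahexaenoic hydroperoxide gives only about half the response of your standard. For absolute amounts, run the two together and multiply by (cumene slope / product slope). Buffer effects on this product are not established, so also verify that a known addition reads correctly in all three solutions.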